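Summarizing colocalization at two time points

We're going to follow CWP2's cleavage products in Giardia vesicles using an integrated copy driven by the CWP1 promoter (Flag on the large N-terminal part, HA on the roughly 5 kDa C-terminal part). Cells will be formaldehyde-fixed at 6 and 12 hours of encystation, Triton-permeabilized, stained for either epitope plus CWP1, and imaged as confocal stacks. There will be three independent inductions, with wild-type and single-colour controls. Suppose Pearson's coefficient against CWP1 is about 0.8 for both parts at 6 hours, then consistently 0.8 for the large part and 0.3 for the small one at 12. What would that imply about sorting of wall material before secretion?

At 6 hours, both ends of CWP2 follow CWP1, as expected for an intact precursor or for fragments that remain mixed. At 12 hours, only the large part does. Since the two epitopes start on one polypeptide, their divergence points to cleavage followed by different fates.

One possibility is that the tags steer the fragments, particularly HA, which adds about 1 kDa to a 5 kDa piece. However, Flag and HA are short peptides that do not normally act as sorting signals or drive assembly. To produce this result, one would have to override the interactions of its wall-protein fragment, and do so only late in vesicle maturation, having allowed normal colocalization at 6 hours. That is much less likely than sorting by the fragments themselves, so a tag swap is not a prerequisite for the interpretation.

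Pearson's coefficient can also fall when a signal fades into noise, as could happen if the small fragment were degraded, extracted or masked. A fall from 0.8 to 0.3 by that route would require a substantial loss of signal, which would be evident in the same stacks against the wild-type background. Distinct HA-positive structures with little CWP1 would settle the point without another experiment. The steady Flag value also argues against a general deterioration in staining.

With HA still clearly visible, the result implies that wall material is sorted before secretion, between 6 and 12 hours. The large N-terminal part of CWP2 stays with CWP1, while the small C-terminal part largely segregates from it. This would be consistent with separate pools destined for sequential release, although the coefficients do not establish secretion order or the fraction sorted. Whether the pools occupy separate vesicles or different regions of one vesicle must be read from the images.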